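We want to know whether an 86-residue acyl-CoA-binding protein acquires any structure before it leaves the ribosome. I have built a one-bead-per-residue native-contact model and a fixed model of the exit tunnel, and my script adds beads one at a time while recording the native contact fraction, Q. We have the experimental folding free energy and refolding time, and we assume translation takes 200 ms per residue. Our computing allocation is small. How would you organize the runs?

Above all, test your addition interval against one ten times longer before trusting any Q profile. You might expect hurried synthesis only to deprive the protein of folding time. Inside a tunnel it can also create contacts, apparently because beads enter faster than the chain moves out. This can happen even to proteins that fold after release.

Work in this order.

1. Tune the contact energy to reproduce your folding free energy. Do not strengthen it to save time, since overstabilized chains can lodge in the tunnel partly folded.

2. Measure the model's refolding time, then set the starting interval to 200 ms × (simulated refolding time / experimental refolding time). A model that folds 100,000 times faster than the real protein would get 2,000 ns.

3. Release some finished chains and time their escape. Distrust intervals far shorter than this, treating it only as a rough screen.

4. Make the tenfold comparison, and give it first claim on your allocation. Run about 30 to 50 independent trajectories per interval and compare mean Q, with uncertainties, at every length. Adopt the shortest interval that reproduces its slower partner. Repeat before any further speedup, because one factor of ten can spoil a converged setting.

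5. If the quicker runs have higher Q, slow down. To see whether crowding is responsible, look for more beads in the tunnel at equal length, loss of the extra contacts when growth is paused, and no excess when the ribosome is removed.

6. If Q stays low, check whether structure simply lacked time to form. Prepare partly folded chains in the tunnel with stronger contacts, then restore the calibrated energy. Rapid melting indicates that the structure is unstable there.

Support for the crowding explanation is limited and indirect. The safe interval probably varies with friction and tunnel shape, so let your own comparison decide.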